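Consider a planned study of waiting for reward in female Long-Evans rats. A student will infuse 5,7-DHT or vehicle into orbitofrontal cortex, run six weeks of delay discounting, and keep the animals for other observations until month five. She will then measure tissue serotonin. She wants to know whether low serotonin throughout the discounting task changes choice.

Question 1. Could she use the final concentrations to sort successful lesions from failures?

A quick sort could label informative rats as failures and would leave depletion during discounting unknown. In male Lister Hooded rats, orbitofrontal serotonin falls by roughly four fifths at three weeks, yet can look normal beyond three months, even after impaired reversal learning. The favored explanation, fiber regrowth, is not established, and weaker original lesions might contribute. The time course in Long-Evans females is unsettled, so she should plan to check it.

Question 2. How should she arrange the experiment?

She needs tissue from the period when choices are measured. For the start of discounting, she should add at least five lesioned rats and five shams to the surgery batch, and more if assays vary widely. Because her claim covers all six weeks, she needs another such set for the task's end. All must share the main group's infusion procedures, anesthesia, analgesia, feeding and training, and be picked at random for collection. The remainder are assayed at month five.

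If feasible, discounting should begin around three weeks after surgery. That is simply cautious timing, since later testing has not been shown to weaken effects. The extra animals offer a workable check on the procedure, without proving each tested rat's lesion or being demonstrably the best design.

Question 3. How should she interpret the assays?

At each collection, she should divide mean lesioned orbitofrontal serotonin by the corresponding sham mean, subtract the result from one, and multiply by 100. Nearby cortex cannot replace shams, as medial prefrontal serotonin can climb after orbitofrontal lesions. She should compare these percentages using confidence intervals, because losing statistical significance does not establish recovery.

If the first loss is weak, she must fix the procedure before interpreting choices. If it remains strong throughout, final assays will serve for identical future studies. A strong loss that clearly diminishes shows recovery, though only fiber staining could confirm regrowth. She should then continue using matched cohorts, keep rats with normal final concentrations, and claim depletion throughout discounting only if both task collections support it.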